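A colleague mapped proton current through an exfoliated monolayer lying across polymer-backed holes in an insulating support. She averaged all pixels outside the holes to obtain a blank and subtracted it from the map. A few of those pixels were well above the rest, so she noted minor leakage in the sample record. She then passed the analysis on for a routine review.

The usual approach treats everything over solid support as inactive, but this assumes that the crystal lies flat against it. Under a wrinkle there is a cavity. Where that cavity opens into a hole, protons can pass through the monolayer and move sideways to the polymer, probably in trapped water. Her blank may therefore contain signal, and her leak may be real transport.

She should obtain atomic force microscopy height and adhesion maps of the sample with its polymer in place, wide enough to include holes beyond the current map. Next, she should align them with the currents and see whether the high pixels follow ridges leading to any hole. Those that do should be reported separately as consistent with channel transport. Those without a connection still call for a leakage or damage check. She should then recalculate the blank using only flat supported areas away from wrinkles and rims, and repeat the subtraction.

This pathway has little evidence behind it so far, and its reach is unknown, so the overlay must come before either label.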